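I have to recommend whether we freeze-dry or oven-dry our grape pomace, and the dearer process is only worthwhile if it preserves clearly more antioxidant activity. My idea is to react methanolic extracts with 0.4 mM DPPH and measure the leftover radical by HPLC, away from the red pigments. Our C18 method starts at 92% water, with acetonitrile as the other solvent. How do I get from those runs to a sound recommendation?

The usual approach is to read a small radical peak as strong scavenging, but the gradient can shrink that peak by itself. On C18, unbuffered water-rich gradients convert DPPH to DPPH-H to a variable extent, sometimes wiping out even a 1 mM peak. At 0.4 mM, both powders could look excellent, and I might pick the oven for no good reason. So I'll work in this order.

1. I'll make the eluents without acetic acid, which degrades the radical even at 2.5 mM.

2. The essential check comes before any pomace. I'll inject fresh 0.4 mM DPPH alone under our gradient and under isocratic 60% acetonitrile, with flow and volume unchanged, reading radical at 517 nm and DPPH-H at 330 nm.

3. If radical areas and radical/DPPH-H ratios are similar, I'll stay at 0.4 mM. Less radical with more DPPH-H under the gradient means conversion. Less radical without extra DPPH-H would send me looking at solubility, adsorption or other products.

4. If it is conversion, I'll run DPPH alone at 0.5, 1, 1.5, 2 and 2.5 mM on the gradient and find where the ratio stops climbing, making sure the detector isn't saturating. That comes near 2 mM for 20 µL methanolic injections on Zorbax Eclipse XDB-C18, but I need our own value.

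5. My first try will be a final concentration on the plateau, say 2.5 mM if it begins at 2 mM, followed by the same paired runs. A less aqueous start is another option if the pigments still separate. Since the known figures don't cover real extracts, I'll check a pomace mixture both ways too.

6. I'll assay replicate batches from each process at matched dry-mass doses and incubation times. Each set gets a DPPH-only control on the same gradient, and percent inhibition is 100 × (control area − sample area)/control area.

I'll use those values as a relative comparison, and recommend freeze-drying only if its advantage clearly exceeds batch scatter and justifies the cost.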